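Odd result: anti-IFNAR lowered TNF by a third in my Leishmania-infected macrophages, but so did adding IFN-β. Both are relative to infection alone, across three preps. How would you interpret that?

Both results can be real, because blocking endogenous interferon and adding more are not mirror images. My favoured interpretation is that low, tonic IFNAR signalling keeps macrophages primed to make TNF, while IFN-β added around infection suppresses it, partly through IL-10. Timing may matter as much as dose: the same IFN-β given 8 to 12 hours earlier can modestly raise TNF, though that needs checking with Leishmania.

I would check three things:

- The antibody could be acting through Fc receptors, since their ligation during Leishmania infection can raise IL-10. Infection alone doesn't control for this, so include a matched isotype. If that also lowers TNF, switch to an Fc-silent blocker.
- Either treatment could alter parasite uptake or macrophage survival. Count viable cells, the percentage infected and parasites per cell when you collect supernatants.
- Priming and suppression should differ in timing. Blocking from the night before should lower TNF more than blocking a few hours after infection if tonic priming matters.

The most informative next experiment is an IFN-β titration, roughly 1 to 1,000 U/mL plus zero, with anti-IFNAR or isotype, sampled at about 6 and 24 hours. Add the IFN-β either 12 hours before or at infection, infecting all wells together and keeping washes identical. Measure CXCL10 or an interferon-stimulated transcript to confirm blockade, and add anti-IL-10R at the top dose to test the suppressive arm, with its own control lacking IFN-β.

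If it remains ambiguous, use Ifnar1-deficient macrophages, in which neither treatment should change TNF. If tonic priming matters, they should also make less TNF than wild-type cells on infection.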